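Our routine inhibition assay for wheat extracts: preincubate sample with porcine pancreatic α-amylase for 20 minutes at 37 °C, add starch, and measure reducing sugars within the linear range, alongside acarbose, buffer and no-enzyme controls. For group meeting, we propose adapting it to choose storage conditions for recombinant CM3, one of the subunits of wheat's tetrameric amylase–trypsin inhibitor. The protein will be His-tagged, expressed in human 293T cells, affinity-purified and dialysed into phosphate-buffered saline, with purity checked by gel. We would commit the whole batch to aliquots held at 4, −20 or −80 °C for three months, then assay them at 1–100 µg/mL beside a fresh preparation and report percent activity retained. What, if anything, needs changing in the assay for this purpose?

Your controls show that the enzyme works, that it can be inhibited, and that the sample adds no misleading colour. Storage comparisons also need the fresh protein to give a signal that can be lost, so the question is whether purified CM3 will behave like your extracts.

The buffer is one difference, since chloride activates pancreatic amylase, but matching the amount of PBS in every reaction deals with that. The tag and mammalian expression could affect folding, which a purity gel would not reveal, although any activity test on the fresh protein would cover this too.

The larger difference is what does the inhibiting. Wheat extract contains monomeric, dimeric and tetrameric inhibitors, and much of its activity against mammalian amylase is attributable to the dimeric ones. The tetramer acts mainly on insect amylases, and its full activity depends on different subunits assembling together. Your preparation will contain CM3 without its partners, tested against a mammalian enzyme. I would therefore expect little or no inhibition even from fresh, correctly folded protein, while acarbose would still work perfectly.

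Could the concentration range compensate? At roughly 16 kDa, 100 µg/mL is about 6 µM, which is ample for a good inhibitor but cannot replace a missing binding surface. Switching to insect amylase would still leave the partners missing, and the family name does not guarantee that CM3 inhibits trypsin either.

If fresh CM3 is inactive here, percent activity retained becomes noise divided by noise. Intact and ruined aliquots would look alike, and you would discover this only after three months, with the whole batch committed. A small, genuine inhibition remains possible, but it has yet to be shown.

Before committing the batch, then, test a little fresh CM3 at 1–100 µg/mL against matched dialysis buffer, with your wheat extract alongside. If it gives reproducible, dose-dependent inhibition large enough to reveal a partial loss, keep the assay and use that curve as the batch's own baseline, since a later preparation may differ in potency. If it does not, as I expect, choose storage conditions by recovery of soluble, unaggregated protein on size-exclusion chromatography relative to day zero, and report that as physical stability rather than retained activity.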